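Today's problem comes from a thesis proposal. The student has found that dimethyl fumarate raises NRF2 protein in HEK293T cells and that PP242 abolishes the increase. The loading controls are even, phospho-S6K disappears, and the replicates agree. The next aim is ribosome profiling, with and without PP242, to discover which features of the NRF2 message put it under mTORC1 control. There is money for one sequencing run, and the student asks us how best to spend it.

I would run some more blots before spending any of it. The aim assumes that mTORC1 controls NRF2, which sounds natural, since the protein is short-lived and mTORC1 promotes translation. But plenty of translation continues when mTORC1 is inhibited. In HEK293T cells, PP242 can prevent NRF2 accumulation even though Torin1, rapamycin and starvation do not. The missing phospho-S6K tells us that the drug reached mTORC1, and leaves open what else it reached.

First, put vehicle, PP242, Torin1, rapamycin, and serum and amino acid deprivation side by side, each with and without four hours of dimethyl fumarate. Hold oxygen constant, because hypoxia can weaken induction by electrophiles.

Second, make the comparison fair. Start Torin1 at 250 nM and rapamycin at 20–100 nM. Blot NRF2, phospho-S6K and phospho-4E-BP1, adding phospho-AKT Ser473 for any mTORC2 claim. Titrate PP242 and Torin1 to matched suppression of those markers. This pair matters most, because they are chemically distinct inhibitors of one active site. Rapamycin spares much 4E-BP1 phosphorylation and acute mTORC2 activity, so it cannot settle the matter.

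Third, calculate induction as loading-normalized NRF2 with activator minus that without. Test directly whether each treatment's induction differs from vehicle's.

Fourth, interpret. A block confined to PP242 is probably off-target, and the aim needs rewriting. A block shared with Torin1 makes mTOR plausible and calls for genetic confirmation. Today, the student can say only that PP242 prevented induction, possibly independently of mTOR.

Fifth, locate the affected step. Block degradation with 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal accumulation argues against reduced synthesis. Reduced accumulation would not identify the responsible target, and neither would lower translation in a ribosome profile.

The off-target explanation rests on sparse blot evidence from one cell line, with no alternative target identified, and findings elsewhere are mixed. Check it with your own activator before committing the sequencing budget.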